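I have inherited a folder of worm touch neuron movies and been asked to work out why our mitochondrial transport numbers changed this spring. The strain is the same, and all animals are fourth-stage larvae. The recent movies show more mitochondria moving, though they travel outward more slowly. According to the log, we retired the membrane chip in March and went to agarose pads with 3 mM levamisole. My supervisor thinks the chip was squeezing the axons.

I can't blame compression yet, because we changed the mount and added a drug together. I would have guessed that a paralytic quiets organelles, but this dose of levamisole can about double the moving fraction, with or without a membrane, and take roughly a quarter off anterograde speed. That fits both changes. The evidence is slim, so I should test it here.

I need about 15 stage-matched worms each for chip alone, drugged pad, and drugged chip, with chip pressure and drug exposure held constant. The last group decides it. If it looks like the pads, levamisole is responsible. If it looks like the plain chip, I should suspect mounting.

I'll keep region and duration fixed, film at three frames per second, and count displacements of at least 0.6 μm over five frames, checking jitter and the visibility of faint movers throughout. Then I'll compare moving/total per worm by ANOVA with corrected pairwise tests, treating speed in each direction separately.

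Meanwhile, the two periods stay unpooled, and the drug-free movies remain our baseline.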